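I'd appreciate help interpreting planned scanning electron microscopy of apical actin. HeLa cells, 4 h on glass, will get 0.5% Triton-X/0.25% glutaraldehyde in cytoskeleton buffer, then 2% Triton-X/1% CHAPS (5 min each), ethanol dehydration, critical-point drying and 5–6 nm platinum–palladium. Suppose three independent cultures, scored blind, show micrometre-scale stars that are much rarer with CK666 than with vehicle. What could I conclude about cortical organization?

I start with what this kind of preparation was developed for: exposing dense actin networks in cultured animal cells, especially thin lamellipodia. It relies on fixative arriving quickly and on the network being connected enough to survive without its membrane. A HeLa cortex is thin, crosslinked and directly beneath that membrane, so it meets both needs.

Could the preparation still create stars? Extraction can remove fragile filaments, and dehydration can shrink the mesh and pull neighbours together. CK666 alone doesn't exclude this, because a less branched network might collapse differently. But making these stars would require radial rearrangement over micrometres, across many mesh widths. Glutaraldehyde enters with the first detergent, before the harsher extraction, and critical-point drying avoids the surface tension most likely to cause such collapse. I would expect local bundling, small tears and thickening by the metal coat, which compromise fine dimensions but are unlikely to invent the overall pattern.

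I also wonder whether CK666 could reduce stars by slowing spreading, since the cells have had only four hours on glass. Spreading would need to differ substantially, which the same images would show, and it would change the route of the effect rather than its dependence on Arp2/3.

I would conclude that the apical cortex of these spreading cells contains micrometre-scale actin stars whose formation or maintenance depends on Arp2/3 activity. The images would not establish that Arp2/3 sits at their centres, or reveal filament polarity, dynamics or mechanical function.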